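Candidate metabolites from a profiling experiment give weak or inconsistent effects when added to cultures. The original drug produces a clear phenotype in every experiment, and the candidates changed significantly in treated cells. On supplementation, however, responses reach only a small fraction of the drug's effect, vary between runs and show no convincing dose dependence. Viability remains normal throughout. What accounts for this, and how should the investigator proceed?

Most likely the candidates are markers of the drug's action and do not cause the phenotype. A drug changes many metabolites downstream of its target or in parallel, and statistical significance says nothing about which ones matter. Small, variable responses without dose dependence are what inactive compounds usually give.

Three other explanations deserve a check:

- The supplement may never reproduce the exposure. Charged metabolites often enter cells poorly, and others degrade in serum. Measure cellular and medium levels at about 1, 6 and 24 hours, then use fresh dosing or a permeable form, with a control for the released ester group.
- The direction or identity may be wrong. A metabolite that falls with treatment should be added back with the drug to test rescue, and also tested alone, since it may be an exported signal. One that accumulates behind a blocked enzyme may simply signal loss of the product. Confirm identities against standards by retention time and MS/MS.
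- Several changes may be needed together. Test a pool at the measured concentrations, both alone and with a submaximal drug dose, and remove members one at a time if it works.

I would start with one experiment on the best few candidates, including the pool, pH-matched vehicle and the drug as a positive control, and measure uptake alongside the phenotype. If cellular and medium levels match those in treated cultures and nothing happens, that candidate is not sufficient and further supplementation is not worthwhile.

Before buying more, compare cells and medium after vehicle, the drug and a related compound that enters the cells but does not produce the phenotype. Rank first the metabolites changed only by the drug, whatever the size or direction, and test those exact molecules. Most decreases probably reflect consumption or reduced synthesis, but a rise in the medium suggests export. Look for it in the raw data, because dilution can keep it below the peak-picking threshold.

Then let activity guide the search. Treat cells, wash out the drug, collect conditioned medium and transfer it to untreated cells. Measure residual drug and include control medium spiked to that level. If activity transfers, split it with a 3 kDa filter, fractionate the active portion and identify only what tracks with the effect. Activity retained by the filter suggests a protein, vesicle or protein-bound lipid.

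If nothing transfers, profile earlier, before the phenotype appears, and knock down the implicated enzymes to test necessity. If the phenotype survives that too, pursue the drug's direct target and signaling.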